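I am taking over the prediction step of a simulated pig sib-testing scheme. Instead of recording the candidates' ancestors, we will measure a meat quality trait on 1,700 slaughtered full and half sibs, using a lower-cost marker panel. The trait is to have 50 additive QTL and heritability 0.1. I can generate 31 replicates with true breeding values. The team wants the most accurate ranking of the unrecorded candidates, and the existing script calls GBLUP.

I should put a tuned random forest beside GBLUP in this script. In simulated pig-like populations predicted across generations, the forest is more accurate for additive traits with about 50 QTL, and our sib design is a close relative of that setting. Additivity and sparse, noisy records sound like arguments for GBLUP, yet the forest's margin is larger with 1,000–2,000 reference animals and heritability near 0.1. The QTL count is what matters most, as the margin has disappeared by 100.

First, I will reserve one replicate for tuning. With marker dosages as inputs and the slaughtered sibs' records as the response, I will vary the markers tried per split and the minimum leaf size, using enough trees for stable predictions. I will keep the settings that best predict that replicate's true candidate values.

Second, I will fit the forest and GBLUP to exactly the same animals and markers in the other 30 replicates. I will add BayesB too. The forest's edge probably comes from early splits near large QTL, and a sparse linear model may exploit those loci just as well.

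Third, I will correlate each model's predictions with the candidates' true breeding values. Within each replicate I will subtract GBLUP's correlation, then average those differences and calculate the standard error as their standard deviation divided by √30.

Fourth, I will regress true values on predictions. I expect a slope near one for GBLUP and above one for the forest, whose predictions are too tightly bunched. Ranking needs no correction, but for any index I will multiply centred forest predictions by a slope estimated in separate replicates.

Last, I will choose the script's default. A gain beyond sampling error means switching to the better challenger, with BayesB preferred if it equals the forest. Without such a gain, I will leave GBLUP in place.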